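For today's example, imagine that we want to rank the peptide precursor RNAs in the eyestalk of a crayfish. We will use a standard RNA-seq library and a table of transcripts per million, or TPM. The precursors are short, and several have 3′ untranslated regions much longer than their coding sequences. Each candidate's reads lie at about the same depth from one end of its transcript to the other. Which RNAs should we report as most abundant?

Those long untranslated regions may make you hesitate, so let us recall when they cause trouble. In certain peptide genes, best established in an ant's venom gland, the 3′ untranslated region is covered far more deeply than the coding sequence. TPM counts all those reads, and the gene ranks near the top while little or none of its peptide is found. That requires a difference in depth between the two regions.

Now, what did I say about our crayfish? Depth is level along every candidate. Divide untranslated depth by coding depth and you get about one. A longer transcript does collect more reads, but TPM already divides by length, so length alone earns it no advantage.

You could count only the coding bases, and you would reach about the same order from fewer reads. There is nothing to gain from that. We are also asking about RNA, so we need make no claim about how much peptide is released. Sort the candidates by whole-transcript TPM and report the leaders as the most abundant precursor RNAs.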